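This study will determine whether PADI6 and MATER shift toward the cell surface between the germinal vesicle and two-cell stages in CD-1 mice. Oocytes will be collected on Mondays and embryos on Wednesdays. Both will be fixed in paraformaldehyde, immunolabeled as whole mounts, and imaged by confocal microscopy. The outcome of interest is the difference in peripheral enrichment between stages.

Samples will qualify for the main analysis only if primary staining directly follows fixation, permeabilization, and brief blocking. Each antibody incubation will last one hour at room temperature. We will not save Monday's oocytes for a shared Wednesday run, because waiting in buffer can give lattice proteins an artificial cortical ring and would confound stage with storage. Overnight primary incubation is excluded because it can generate the same ring.

The endpoint will be R = mean cortical intensity / mean interior intensity, taken from unsaturated equatorial profiles with nuclei masked. We expect R near one in oocytes. Stages will be compared using the means of independent collections.

Because the artifact is inconsistently reported across laboratories and its size is uncertain, the analyst must first examine control cells from each stage held overnight before staining. A higher R than in promptly stained siblings will indicate a handling effect.

Mild, graded apical signal in embryos may reflect denser lattices. Any claim of enrichment will nevertheless require confirmation in sections. A uniform MSY2 co-stain will not count as validation, since MSY2 is much less susceptible.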